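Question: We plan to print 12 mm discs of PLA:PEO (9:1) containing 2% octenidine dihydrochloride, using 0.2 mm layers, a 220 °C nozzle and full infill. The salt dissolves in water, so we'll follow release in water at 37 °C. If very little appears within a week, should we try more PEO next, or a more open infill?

Best answer: Your medium was chosen for the ingredient as purchased, but you're testing it after manufacture. If processing makes a compound less soluble, the liquid fills up early and the curve flattens, however readily the carrier lets go.

Here the nozzle is the likely culprit. You could end up redesigning a disc that gives under 1% in water but can release nearly everything.

At about 220 °C, octenidine dihydrochloride can become poorly water-soluble while staying active, possibly by losing HCl. So change the medium first, to 2 wt% Tween 20. Put some drug through your extrusion and printing heat, measure its solubility in that medium at 37 °C, and use at least three times the volume needed to dissolve a disc's load. Run water alongside. Reformulate only if release stays low in both and you can extract the missing drug from the spent discs.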